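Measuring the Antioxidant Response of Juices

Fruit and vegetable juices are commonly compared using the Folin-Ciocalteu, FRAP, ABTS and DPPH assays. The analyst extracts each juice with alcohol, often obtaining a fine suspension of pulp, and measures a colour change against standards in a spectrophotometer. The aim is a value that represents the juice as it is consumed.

Keep the pulp in the extract until the colour reaction is complete. Particles probably carry reactive compounds that extraction leaves behind, so early filtration or centrifugation can lower the result. Folin values may fall by a fifth to a third, while DPPH appears less affected.

Resuspend the extract, take a cloudy aliquot and react it for the full time. Then filter through 0.22 μm Nylon 66 and read promptly. Give standards and reagent blanks the same timing and filtration, include a filtered sample blank without colour reagent, and confirm agreement between two dilutions. Compare reacted standards with and without filtration, since dye retained on the membrane mimics antioxidant activity in ABTS and DPPH.

The size of the loss is not well established across juices. Measure it on split extracts as 100 × (1 − result clarified before / result clarified after). Prior clarification remains appropriate when this percentage is negligible or only dissolved compounds matter, and HPLC requires it. Any additional signal may include reductants other than phenolics.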